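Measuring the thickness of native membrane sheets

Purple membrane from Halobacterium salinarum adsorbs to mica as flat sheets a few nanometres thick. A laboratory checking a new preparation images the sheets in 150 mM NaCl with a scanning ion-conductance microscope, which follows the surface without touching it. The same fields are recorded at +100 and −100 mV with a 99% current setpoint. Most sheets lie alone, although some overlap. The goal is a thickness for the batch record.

An apparent height equals the true thickness plus the pipette's standoff over the sheet, minus its standoff over the support. Even in this much salt, standoff depends on charge, with a maximum near neutrality and an unequal decline on either side. Opposite biases give roughly mirrored curves, so their average still places strongly charged surfaces too low.

Begin by levelling, aligning and subtracting the images. At these settings, the sheet's effective charge density relative to mica, in mC/m², is about 5.8 times h(−100) − h(+100), in nm.

Next, look for overlaps whose steps vanish in the difference image, and measure those steps for thickness. Standoffs cancel only between identically charged surfaces. Because the two faces of purple membrane differ, both sheets must expose the same face.

If no overlap qualifies, use atomic force microscopy at about 100 pN. Alternatively, model both standoffs for the actual pipette, subtract the sheet's from the apparent height and add the support's. That correction rests on limited evidence from simple lipid bilayers, so check it by force microscopy before relying on it for protein-rich membranes.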